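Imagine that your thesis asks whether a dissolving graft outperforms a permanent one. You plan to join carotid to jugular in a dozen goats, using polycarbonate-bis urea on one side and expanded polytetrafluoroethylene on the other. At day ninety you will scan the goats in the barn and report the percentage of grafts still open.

That percentage could flatter both materials by omitting goats that never reached day ninety. Within about four weeks, some goats grafted this way develop two narrowed jugulars and a swollen brain, and need euthanasia. Laboratories disagree in their results, so check yours: scan both veins weekly and observe neurological behavior daily. Narrowing on both sides, or any sign such as head pressing, demands a veterinarian at once. Then try single grafts in the remaining goats, without assuming that this protects them. Keep watching everyone, and count the grafts from early deaths.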